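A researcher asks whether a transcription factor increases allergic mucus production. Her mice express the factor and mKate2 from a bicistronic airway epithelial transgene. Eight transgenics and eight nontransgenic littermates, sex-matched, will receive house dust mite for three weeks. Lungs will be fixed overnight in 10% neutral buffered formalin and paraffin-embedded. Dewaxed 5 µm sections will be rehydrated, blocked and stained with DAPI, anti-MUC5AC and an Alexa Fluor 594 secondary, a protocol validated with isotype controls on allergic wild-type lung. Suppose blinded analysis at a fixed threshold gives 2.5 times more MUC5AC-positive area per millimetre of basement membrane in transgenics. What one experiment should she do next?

The measurement is red fluorescent area above a threshold, so the first step is to establish whether it represents MUC5AC equally in both groups. Littermates, sex matching and blinding make background and scoring bias unlikely explanations, while normalising to basement membrane length accounts for the amount of airway sampled.

Allergic lung contains eosinophils that can bind antibodies nonspecifically, and formalin-fixed red cells and elastin fluoresce. However, the isotype controls were run on allergic lung, which contains all of these. Somewhat heavier inflammation in transgenics would be unlikely to turn an acceptable background into a 2.5-fold difference.

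What the wild-type validation tissue lacked was mKate2. This protein is excited near 588 nm and emits near 633 nm, against roughly 590 and 617 nm for Alexa Fluor 594, so ordinary filters collect both. It is present only in transgenics, and in the very epithelium being scored. Formalin, solvents and hot wax often greatly weaken fluorescent proteins, but cannot be relied upon to extinguish them, and this protocol includes no heated antigen retrieval that might destroy the remainder. Surviving reporter could make mucin-free cells count as positive or lift faint staining over the fixed threshold. Either would enlarge the measured area without any extra mucus.

An unstained transgenic section would reveal surviving fluorescence, but finding some would leave the mucus question unanswered. Changing the detection method settles that question using tissue she already has. A chromogen is cleaner for this than a far-red dye, whose channel could still catch the long emission tail of mKate2.

She should therefore stain adjacent sections from all sixteen blocks with the same MUC5AC antibody, detect it with peroxidase and DAB after quenching endogenous peroxidase, and repeat the blinded measurement in brightfield. Reporter interference is a credible risk, though far from proven. If the excess persists, she can be fairly confident that transgenics hold more airway MUC5AC, whereas its disappearance would point to mKate2 as the source.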